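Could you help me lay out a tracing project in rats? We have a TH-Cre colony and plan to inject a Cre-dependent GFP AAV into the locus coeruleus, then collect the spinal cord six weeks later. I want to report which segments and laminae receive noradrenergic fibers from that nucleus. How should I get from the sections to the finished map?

Above all, co-stain each candidate spinal field for GFP and a noradrenergic axon marker, such as dopamine β-hydroxylase. Cre-dependent AAVs can express without Cre, and in mouse raphe tracing some green axons lack the expected marker despite largely specific cell bodies. Treat that as a risk to check in your rats.

Take confocal stacks, requiring the marker to run along each green fiber through adjacent planes, with neighboring noradrenergic axons stained at that depth. Log GFP-only fibers as unconfirmed, and shade only the laminae whose green axons pass.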